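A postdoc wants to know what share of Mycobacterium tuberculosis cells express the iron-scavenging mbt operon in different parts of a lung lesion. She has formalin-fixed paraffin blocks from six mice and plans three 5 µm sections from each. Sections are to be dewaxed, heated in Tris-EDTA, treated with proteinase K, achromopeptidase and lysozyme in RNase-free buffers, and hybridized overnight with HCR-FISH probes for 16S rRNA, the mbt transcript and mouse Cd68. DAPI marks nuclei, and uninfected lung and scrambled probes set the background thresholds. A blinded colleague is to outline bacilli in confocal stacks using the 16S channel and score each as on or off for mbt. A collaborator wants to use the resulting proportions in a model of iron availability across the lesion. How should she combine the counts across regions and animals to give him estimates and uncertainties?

The counts estimate expression only if a bacillus transcribing mbt is reliably scored as on. Its message must survive fixation and embedding, remain accessible and give a signal above threshold. A visible 16S outline does not establish this, because a cell holds hundreds to thousands of ribosomes but perhaps only a few short-lived mbt transcripts. Losing most of its RNA could leave it clearly outlined and falsely off.

Other concerns are better covered. Scrambled probes and uninfected lung address false positives, blinding limits scoring bias, and the enzyme treatments give probes a reasonable chance of entering. Cd68 reports on host mRNA, however, and says little about scarce messages behind a mycobacterial wall. Some undercounting is therefore likely, though its size is unknown. The greater risk is that detection differs between the lesion's centre and rim, producing a gradient that the collaborator would attribute to iron. No pooling method could remove that bias.

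The statistics are comparatively simple. Bacilli and sections from one mouse are not independent, so there are six replicates, and pooling every cell would overstate precision and favour heavily infected animals.

Before staining the full set, she should add probes for a housekeeping mRNA such as sigA, with a similar number of probe pairs to mbt, and try them on spare sections. If it appears in a substantial and similar share of bacilli across regions, she can keep it in the panel, sum counts within each mouse and region, and fit a binomial mixed model with region fixed and with mouse and mouse-by-region random effects. The collaborator should receive regional proportions with 95% intervals, labelled as detectably expressing and accompanied by the sigA rates. Wherever sigA is rarely seen, a low mbt count should be reported as indeterminate.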